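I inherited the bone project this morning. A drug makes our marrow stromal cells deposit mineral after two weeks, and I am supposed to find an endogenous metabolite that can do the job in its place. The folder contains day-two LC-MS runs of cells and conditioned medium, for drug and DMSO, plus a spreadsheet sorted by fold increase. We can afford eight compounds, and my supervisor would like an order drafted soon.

I could order the top eight rows, but what connects them to mineral? The drug must disturb plenty of unrelated metabolism. I need a relative with the same scaffold or target that I can confirm does not mineralize these cultures. I also need evidence that it reaches the target, or it is just another DMSO control.

So the order waits for a small targeted run of baseline, DMSO, drug and relative, with cells and medium processed together. I'll use a quick expression time course to check that day two catches the response before differentiation sets in.

What about the bottom of the spreadsheet? A cell that ships out a signal may hold less of it. Those rows stay. I'll remove only medium ingredients, changes shared with DMSO and nonsignificant changes. Then ANOVA with Tukey's test gives me my order. My favorites will be those where the drug stands apart from both controls and the relative sits with DMSO. Other differences between the compounds come afterward, and anything they both do goes last.

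I can't trust absence from the medium table either, because a little secreted material in a whole well may never get picked as a peak. I'll integrate the raw trace for every candidate at its mass and retention time, with no minimum intensity. A rise moves it up, even alongside a cellular fall. A blank trace won't eliminate it.

For the leaders I'll buy the exact molecules, since a cheaper homolog could be inactive. Class representatives will do further down. Each gets a dose series with mineral staining and viability, and any hit gets compared with its neighbors and breakdown products.

I should remember how slim the evidence for this approach is. My decreases may just be consumed faster or made more slowly. Before writing "secreted," I'll rule out leaky cells, measure the biosynthetic enzyme and trace every building block, since an endogenous pool could drown a single label.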